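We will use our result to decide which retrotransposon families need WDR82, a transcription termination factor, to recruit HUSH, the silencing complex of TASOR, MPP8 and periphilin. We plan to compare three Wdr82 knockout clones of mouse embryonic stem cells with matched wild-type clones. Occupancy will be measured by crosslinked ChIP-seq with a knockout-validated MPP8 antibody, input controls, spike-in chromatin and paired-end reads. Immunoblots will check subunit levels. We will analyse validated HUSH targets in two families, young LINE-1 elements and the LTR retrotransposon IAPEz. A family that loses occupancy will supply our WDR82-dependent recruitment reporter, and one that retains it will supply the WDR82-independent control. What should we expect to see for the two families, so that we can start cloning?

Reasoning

HUSH can reach chromatin through nascent RNA and the transcription termination machinery, which gives WDR82 a plausible role at transcribed young LINE-1 elements. Reduced MPP8 occupancy there is a reasonable expectation. A general fall in HUSH abundance could mimic that loss, but the immunoblots should expose it, while spike-in chromatin prevents normalisation from concealing a global decline.

Repetitive sequence will leave some reads without a unique location. Paired ends, input controls and analysis at family level make that tolerable, and three knockout clones limit the influence of a peculiar line. Neither mapping nor clonal variation is likely to decide the comparison.

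The history of the chromatin matters more. These elements were already marked before Wdr82 was deleted, and their marks are renewed as the clones grow. At IAPEz, KRAB zinc-finger proteins and KAP1 recruit SETDB1, maintaining dense H3K9 trimethylation largely without HUSH. The MPP8 chromodomain binds that mark. Crosslinking could therefore capture MPP8 on existing heterochromatin even if the route that brings functional HUSH to a new element has failed. Young LINE-1 elements rely more on HUSH itself to sustain their methylation, so a recruitment defect could erode both mark and occupancy over successive divisions. The two families could then look different despite sharing an initial requirement for WDR82. A newly introduced reporter begins without that inherited chromatin, and may or may not acquire it, depending on the fragment cloned.

The most likely pattern, held with moderate confidence, is a loss of MPP8 at young LINE-1 elements and greater retention at IAPEz. There is a serious risk that this retention reflects binding to maintained heterochromatin, so it would not qualify IAPEz as a WDR82-independent recruitment control. Clone both only as candidates, and assign their roles after inserting each afresh at the same genomic site in wild-type and knockout cells, following TASOR and MPP8 occupancy alongside transcription and H3K9 trimethylation from early time points. Accept IAPEz as the control only if it acquires HUSH normally without WDR82.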